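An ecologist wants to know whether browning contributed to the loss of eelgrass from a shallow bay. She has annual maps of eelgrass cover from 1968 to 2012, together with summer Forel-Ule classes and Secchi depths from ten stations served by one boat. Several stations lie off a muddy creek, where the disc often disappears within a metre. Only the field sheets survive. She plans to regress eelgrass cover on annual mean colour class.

**Question 1. What must she establish before using colour as a predictor?**

She must establish that brown water could be recorded every year. The scale combines the Forel set (1-11) with the Ule set (12-21), and early crews may have carried only the first without saying so. Brown water would then be entered as 11 or less, or left blank. Adding the Ule set would raise the annual mean, and that rise would correlate with any long decline in eelgrass. A range check would pass every capped value.

**Question 2. How can she find out from the sheets alone?**

She checks whether the Ule set was numbered separately, then sets values outside 1-21 to missing. She postpones outlier screening, which could remove correct early readings. Pooling the stations, she plots class counts by year and tabulates each year's maximum and shares of blanks, 11s and readings of 12 or more.

She repeats this for turbid samples, starting at Secchi depths of 2 m or less and adjusting to where Ule classes are common in known full-scale years. The decisive comparison is between each year's Ule count and n × p, where n counts its turbid samples and p is the share of comparable samples reaching 12 in full-scale years. Almost none, where many are expected, means probably capped. Excess 11s or blanks add support, although green blooms can be turbid without reaching 12.

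**Question 3. Which years belong in the regression?**

If high classes occur throughout, all years qualify. Otherwise she starts where they become consistent, disregarding isolated earlier appearances. She excludes capped periods whole, since removing only turbid rows would favour clear water. If too little remains, she uses Secchi depth, though whole-metre readings can hide change.

The size of this bias has not been measured, so she reports the regression before and after exclusion. She also compares periods at matched Secchi depth, station and season. A ceiling lifting everywhere at once, with transparency unchanged, implicates equipment.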